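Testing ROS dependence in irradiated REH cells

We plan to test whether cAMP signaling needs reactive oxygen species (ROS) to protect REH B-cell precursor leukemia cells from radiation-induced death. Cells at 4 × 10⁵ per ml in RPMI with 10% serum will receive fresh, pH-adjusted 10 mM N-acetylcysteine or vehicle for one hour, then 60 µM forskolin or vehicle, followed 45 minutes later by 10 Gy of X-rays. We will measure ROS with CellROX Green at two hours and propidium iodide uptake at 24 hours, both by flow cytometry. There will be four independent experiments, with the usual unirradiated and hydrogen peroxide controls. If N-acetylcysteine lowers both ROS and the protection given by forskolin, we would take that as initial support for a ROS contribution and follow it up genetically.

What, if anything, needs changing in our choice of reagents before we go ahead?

Your forskolin solvent may be a more abundant radical scavenger than your N-acetylcysteine. You don't name it, but if it is DMSO, making 60 µM from a 10 mM stock gives 0.6 percent, or about 85 mM. DMSO enters cells freely and reacts very quickly with hydroxyl radicals, which cause much of the DNA damage from X-rays. At that level I would expect some risk of modest radioprotection. A matched vehicle keeps it from being credited to forskolin, but every group would then be partly scavenged already. At 0.1 percent, about 14 mM, it should compete much less with the cell's own contents. Ethanol also scavenges these radicals, so switching to it would not help.

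N-acetylcysteine at 10 mM can acidify medium and oxidizes on storage, but you have dealt with both by making it fresh and adjusting the pH. Its large excess over forskolin would matter if the two reacted, but forskolin has no strongly thiol-reactive group, so direct inactivation is unlikely. It does alter thiol chemistry beyond removing ROS, which is acceptable when you are claiming only initial support and following up genetically.

CellROX Green also suits the purpose. Ten gray generates only a few micromolar of hydroxyl radicals in total, and they vanish almost immediately. At two hours you will mostly be reading oxidants that the cells themselves produce, which is relevant to a signaling hypothesis. It also means the probe cannot tell you how much scavenging occurred during the exposure.

That matters because N-acetylcysteine may reduce killing by itself. If forskolin lowers radiation-induced death from 60 to 30 percent without it, and from 30 to 15 percent with it, the gap has shrunk although forskolin still halves death.

I am fairly confident you can go ahead with these reagents. Use a forskolin stock of around 50 to 60 mM so that DMSO stays near 0.1 percent in every group, and judge protection as a proportion of radiation-induced death within each antioxidant condition.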